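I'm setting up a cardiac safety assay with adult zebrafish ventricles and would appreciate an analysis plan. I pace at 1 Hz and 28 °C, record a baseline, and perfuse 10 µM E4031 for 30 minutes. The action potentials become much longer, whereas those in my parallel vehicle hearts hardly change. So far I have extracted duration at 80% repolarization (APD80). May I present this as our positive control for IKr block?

Yes, you may. Attribution goes wrong when a drug known from mammals has little effect on the corresponding fish channel. That happens with the IKs blocker JNJ303, which prolongs zebrafish action potentials despite barely inhibiting their IKs channel. Your compound is E4031, an established blocker of zebrafish IKr, which is a major repolarizing current in this ventricle. There is no such mismatch to resolve.

Average about ten consecutive beats at baseline and again at 30 minutes. Make sure each stimulus still triggers one action potential, because marked prolongation can disrupt capture and change the effective rate. Express the APD80 change as a percentage of each heart's own baseline, then compare those changes with the vehicle group over the same period. Treat the heart as the unit of replication.

Show the paired values, a representative overlay of traces, and the group difference with its confidence interval. State the concentration, temperature and pacing rate, and describe the response as prolongation caused by IKr block.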